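A score that responds to an incidental trait misranks whatever is rich in it.

In older people, low spinal fluid protein can accompany freer water movement in brain scans, suggesting a biological link. Enlarged fluid cavities possibly produce both, by diluting the protein and contaminating the image.

In neuron recordings, scores for excitatory connections reward predictability. They also rise when one cell's firing predicts another's silence, so unconnected pairs crowd the top ranks. Both measurements may carry an unintended contribution.

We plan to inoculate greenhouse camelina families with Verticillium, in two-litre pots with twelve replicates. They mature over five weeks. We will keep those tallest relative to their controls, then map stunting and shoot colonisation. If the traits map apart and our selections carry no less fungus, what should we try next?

These families differ in a third trait, which could tie two scores together if it affects both.

- Cavity size corresponds to development time.
- Protein and water movement correspond to height and colonisation.
- High-scoring unconnected pairs correspond to tall, heavily colonised families.

Selection might therefore favour susceptibility, though camelina needs checking.

Separate loci do not guarantee independence. In Arabidopsis, slow families can be both more stunted and less colonised, probably explaining why healthier-looking ones tend to carry more fungus (r about 0.3). Unlike misleading neuron pairs, fast families shouldn't simply be discarded. Record days to maturity in mock-inoculated plants, correlate it with each trait, and multiply the two coefficients to predict the indirect correlation. Then select on colonisation separately, measured at first fruit maturity.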